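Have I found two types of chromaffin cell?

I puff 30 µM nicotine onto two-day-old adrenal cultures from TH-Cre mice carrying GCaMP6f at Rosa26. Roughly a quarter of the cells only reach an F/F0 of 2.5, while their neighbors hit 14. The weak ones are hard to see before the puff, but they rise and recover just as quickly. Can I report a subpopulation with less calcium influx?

People usually trust F/F0 to cancel expression, but that requires resting GCaMP to far outshine cellular autofluorescence. TH-Cre labeling can be uneven even at Rosa26, so your faint cells with normal kinetics may just contain little indicator. Plot the ratio against background-subtracted baseline at matched settings. If low ratios track dimness, report separate high and low basal fluorescence groups, without claiming reduced influx. The autofluorescence explanation remains untested, so check with GFP staining and reporter-negative cells. Next time, consider Sox10-Cre for more even labeling, remembering that it also targets glia.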